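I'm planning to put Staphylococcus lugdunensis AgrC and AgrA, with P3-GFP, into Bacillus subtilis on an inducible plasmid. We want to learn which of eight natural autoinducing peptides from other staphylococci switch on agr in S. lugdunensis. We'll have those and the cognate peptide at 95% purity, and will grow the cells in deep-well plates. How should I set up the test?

You'll be asking a substitute cell to speak for the receptor's owner. Signalling proteins don't always behave in new surroundings as they do at home.

With S. aureus AgrC-I in Bacillus, the native inhibitor AIP-III gives about 70% of the cognate response, for reasons unknown, and basal AgrA activity can narrow the window to about twofold. For your receptor this is only a suspicion, but it could put inhibitors on your list of activators.

Don't assume that either direction or size transfers between hosts. First measure uninduced cells, then induced cells with vehicle and with saturating cognate peptide. Run any known inhibitors alone to see whether they light up your strain. Test all eight candidates both alone and against the cognate peptide, since a rise alone with a fall in competition marks a possible native inhibitor. Settle each activator call with a reporter in S. lugdunensis itself.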